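Thioflavin T is meant to report amyloid fibrils by glowing when it binds them. Yet amyloid-beta mixed with a non-ionic amphipol polymer can form plentiful fibrils that barely glow, possibly because polymer covers the binding grooves.

Likewise, an antibody against a segment removed during protein cleavage should locate uncut precursor. It can miss protein-containing vesicles even in cells without detectable cleavage, possibly because the segment is tucked away. Both methods count only reachable sites.

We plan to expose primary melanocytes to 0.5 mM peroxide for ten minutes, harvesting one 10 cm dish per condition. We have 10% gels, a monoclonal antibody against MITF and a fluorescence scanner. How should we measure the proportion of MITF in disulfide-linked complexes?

Here too, one binding site must represent chemically different forms, and any form concealing it will look scarce. The antibody corresponds to the dye, and oxidised monomer, probably masked, to the dim fibrils. An ordinary non-reducing blot therefore exaggerates complexes. Even when the monomer band vanishes and returns with DTT, most MITF can have stayed at monomer size, unseen. Because DTT also breaks complexes, reduce after separation, on a diagonal gel:

1. Block thiols before lysis with 100 mM N-ethylmaleimide for five minutes.
2. Separate treated and untreated lysates without reductant.
3. Soak excised lanes in 500 mM DTT at 65 °C for 15 minutes.
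4. Lay each across a second gel, run reducing, and blot.
5. Estimate the complexed fraction as C/(C + D), where D is the diagonal monomer spot and C sums the spots released from larger species.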